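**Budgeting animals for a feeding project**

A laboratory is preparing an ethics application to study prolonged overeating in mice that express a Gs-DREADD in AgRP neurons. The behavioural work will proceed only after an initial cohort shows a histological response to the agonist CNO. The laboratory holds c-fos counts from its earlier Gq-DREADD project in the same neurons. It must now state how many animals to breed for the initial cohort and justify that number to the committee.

An animal budget is only as sound as the endpoint behind it. The archived counts would predict a large c-fos increase and justify a small cohort. With Gs, however, the expected increase is near zero, potentially tens of percentage points below that forecast. The project could be stopped even though its receptor drives feeding for days.

Build the request around phosphorylated CREB (pCREB). In AgRP neurons, Gs can raise this marker without detectable c-fos induction, while Gq does the converse.

First request a pilot in fed mice, perfused early in the light phase, two hours after saline or CNO (1 mg/kg intraperitoneally). Score the percentage of reporter-labelled AgRP cells containing pCREB. Take the difference between group means as Δ and the standard deviation among mice as σ.

For 80% power at two-sided α = 0.05, each group needs about 16(σ/Δ)² + 1 animals. If Δ is twice σ, that means five. Budget also for reporter-only CNO controls and fasted staining controls.

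Because the supporting evidence covers one dose and interval, retain c-fos as a secondary measure.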